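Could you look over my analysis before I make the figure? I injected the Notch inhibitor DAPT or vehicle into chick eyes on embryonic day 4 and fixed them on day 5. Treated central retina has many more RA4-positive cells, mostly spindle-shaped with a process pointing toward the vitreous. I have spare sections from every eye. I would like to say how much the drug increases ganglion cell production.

Restain the spares before drawing that conclusion. RA4, like neurofilament-M, appears temporarily in precursors of all retinal neuron types, so a general burst of neurogenesis would produce the same picture. Your spindle-shaped cells could include amacrine and horizontal precursors heading inward.

Choose embryos of the same Hamburger–Hamilton stage and sections at one position 50–600 µm from the optic nerve head. Apply mouse anti-Islet1 at 1:50, rabbit anti-Prox1 at 1:5,000 and DAPI. In thin optical sections, score nuclei that have Islet1 and lack Prox1 through the whole retinal wall.

Because DAPT hastens differentiation, also stain for choline acetyltransferase and reject positive cells, even on day 5. Cholinergic amacrine cells normally become detectable around day 6 and would otherwise enter your tally. Brn3a, which they lack, offers an alternative check.

Finally, verify in both groups that Islet1 does not overlap with AP2α. That tests for other amacrine cells but misses cholinergic ones. Present the treated-to-vehicle ratio as an estimate, since these identities rest on colocalization without lineage tracing.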